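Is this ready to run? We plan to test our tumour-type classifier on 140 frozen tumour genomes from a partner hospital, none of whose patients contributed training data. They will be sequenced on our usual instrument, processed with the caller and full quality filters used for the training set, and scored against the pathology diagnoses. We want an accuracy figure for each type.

Best answer: Leakage is the usual objection, but your patients are new to the model.

What made me pause was a model fitted to clean data meeting someone else's samples. An error that repeats across inputs can do disproportionate harm, probably because it pushes every prediction the same way. With unfiltered mutation calls, one false substitution tied to one sequence context can account for about four-fifths of the lost accuracy, so after such a collapse you would hunt for a dominant artefact first.

That requires failed calls to reach the model, however. Your samples come from elsewhere, but your calls come from the training pipeline, with all its filters applied. There is no unfiltered input to repair. Run the classifier as planned, compare its predictions with pathology, and report accuracy by type with confidence intervals.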